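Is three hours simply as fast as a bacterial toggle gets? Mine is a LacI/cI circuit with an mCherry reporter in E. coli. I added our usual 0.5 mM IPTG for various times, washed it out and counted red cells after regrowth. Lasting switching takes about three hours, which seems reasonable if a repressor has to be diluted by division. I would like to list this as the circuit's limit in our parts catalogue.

So far, it is only the limit at 0.5 mM. A dose adequate for long induction can be much too low for short pulses, and five times more can sometimes shrink hours to around half an hour. To see whether yours behaves that way, cross 0.5, 1.25, 2.5 and 5 mM with 15, 30, 60 and 180 minutes. Wash twice, regrow for several doublings and count again. Go higher until switching stops improving or growth suffers. List the shortest adequate pulse with its dose, switched fraction and time since washout.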